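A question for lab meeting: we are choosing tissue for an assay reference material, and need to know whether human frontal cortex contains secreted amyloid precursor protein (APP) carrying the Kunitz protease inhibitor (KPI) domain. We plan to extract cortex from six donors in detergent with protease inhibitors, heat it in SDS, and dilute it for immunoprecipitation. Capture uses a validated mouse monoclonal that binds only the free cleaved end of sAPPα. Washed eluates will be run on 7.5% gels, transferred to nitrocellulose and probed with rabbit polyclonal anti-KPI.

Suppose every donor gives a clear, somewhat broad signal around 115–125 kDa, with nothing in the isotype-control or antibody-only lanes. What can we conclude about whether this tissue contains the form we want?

The signal requires two recognitions, capture through the free α-cleaved end and detection through the KPI domain. The question is whether both features must be on the same molecule.

Full-length KPI-containing APP runs in an overlapping range, so size alone would not settle this. However, it lacks the free end that the validated monoclonal needs, as does sAPPβ. Full-length APP or the related KPI-bearing protein APLP2 could ride along in a complex with KPI-free sAPPα, but heating in SDS before capture should separate such partners, and reassociation after dilution is unlikely to yield a clear band in every donor.

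That argument depends on the detergent being in a workable range. Far too little SDS would leave complexes intact, while far too much remaining at capture would disable the antibody and erase the signal. Ordinary denaturation followed by dilution sits between these, and a positive result shows that capture survived. Heavy overloading could bring nonspecific carryover, but that should also appear with the isotype control.

Antibody chains are an unlikely explanation, since the antibody-only lane is blank and detection uses a different species. Cross-reaction of the polyclonal with KPI-free sAPPα is conceivable, but nothing here points to it, and the size suits the longer isoforms. The breadth is expected from glycosylation and a possible mixture of APP751 and APP770 products, which this gel would not reliably distinguish.

Cleavage during extraction would have to create precisely the α-site end despite inhibitors and denaturation, so it is a poor explanation for a consistent signal. A whole-tissue extract cannot show whether the molecules were already outside cells or still in vesicles, but their identity as the cleaved, secreted form is what matters for a reference material.

I would conclude that frontal cortex from these donors contains KPI-bearing sAPPα, and go ahead with it as the source tissue without another identity experiment. I am quite confident of that reading. It does not tell us the concentration, the fraction of total sAPPα, or which cells made it.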